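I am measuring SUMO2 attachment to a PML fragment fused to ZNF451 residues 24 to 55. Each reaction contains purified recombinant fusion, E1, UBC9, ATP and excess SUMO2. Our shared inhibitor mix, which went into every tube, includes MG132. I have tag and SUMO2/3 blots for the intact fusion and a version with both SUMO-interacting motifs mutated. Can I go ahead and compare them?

Yes, you can. MG132 is best omitted from living cells, where it can weaken this module's output, probably by stranding SUMO2/3 on undegraded proteins. Your purified reactions contain no proteasomes and ample SUMO2, so that cannot happen.

Divide each lane's conjugated SUMO2/3 signal by its tag signal and compare the constructs at matched times. If you move into cells, keep the double mutant, because single mutants can retain activity there. At that stage, also test MG132 against vehicle, since labs disagree about its effect.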